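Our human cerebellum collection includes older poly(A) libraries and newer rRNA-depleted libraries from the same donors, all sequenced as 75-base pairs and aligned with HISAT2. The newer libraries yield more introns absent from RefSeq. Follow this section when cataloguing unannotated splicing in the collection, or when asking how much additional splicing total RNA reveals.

The usual approach trusts any junction with a canonical motif, adequate overhang and support across donors. Its flaw is that HISAT2 can produce all three by bridging similar neighboring repeats with an unspliced read. In brain, expect this to affect around one in a hundred spliced alignments with poly(A) selection, and five to eight times that with depletion.

1. Screen every library and the guide annotation with EASTR before counting or assembly. It flags junctions using resemblance between their splice-site flanks and the number of genomic matches, which read support cannot reveal.
2. Filter out the alignments behind those flags. Leave other junctions within repeats alone, as some are genuine.
3. Check that nearly all removals are unannotated and that flagged sites have weak SpliceAI scores. This matters because direct experimental evidence for the screen is thin.
4. Record the flagged fraction by library type, since unequal error rates mimic extra splicing.
5. Recount distinct junctions, because alignment percentages do not give the share of novel junctions that is false. Interpret only the difference left after filtering.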